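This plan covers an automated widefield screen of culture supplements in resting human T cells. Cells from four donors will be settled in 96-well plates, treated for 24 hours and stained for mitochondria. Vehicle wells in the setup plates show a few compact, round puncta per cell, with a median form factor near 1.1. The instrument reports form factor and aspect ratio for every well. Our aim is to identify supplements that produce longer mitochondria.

Wells with increased form factor, perimeter²/(4π × area), will be labeled "reduced circularity" and classified only after independent sizing. Vehicle puncta lie near the lower bound of 1, so elongation, budding during fission and unresolved clusters of fragments can all increase the readout. Ranking on that value could select supplements that do the opposite of what we want. Aspect ratio responds to the same shapes and will not count as validation.

Shortlisted supplements and vehicle will be retested, with parallel samples fixed at 24 hours for plate imaging and transmission electron microscopy. A blinded analyst will measure the longest edge-to-edge span of approximately 100–150 mitochondrial profiles per condition, drawn from all donors. We will compare entire distributions and donor means to allow for random section orientation.

A supplement will qualify as a hit if profiles lengthen and the source images show continuous tubules. One that raises form factor while reducing profile size will be recorded as consistent with fragmentation. Those without a clear size shift will remain unclassified.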